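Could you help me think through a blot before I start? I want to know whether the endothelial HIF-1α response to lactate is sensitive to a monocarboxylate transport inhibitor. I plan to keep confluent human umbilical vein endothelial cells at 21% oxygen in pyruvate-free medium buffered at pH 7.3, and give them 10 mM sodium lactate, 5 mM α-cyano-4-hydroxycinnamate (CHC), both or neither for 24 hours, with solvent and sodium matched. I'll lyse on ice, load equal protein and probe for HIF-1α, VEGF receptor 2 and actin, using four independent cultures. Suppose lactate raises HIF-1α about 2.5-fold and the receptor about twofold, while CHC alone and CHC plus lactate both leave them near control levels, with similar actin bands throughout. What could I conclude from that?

Let's start with what a HIF-1α blot normally relies on. It works most comfortably in hypoxic tumour cells, where the protein is abundant and the challenge is lysing before oxygen triggers its destruction. Our endothelial cells sit at 21% oxygen throughout, so there is no reoxygenation step, but the baseline will be faint. Provided that band is measurable above background, a 2.5-fold rise is readable, and the receptor gives us a second, more stable readout.

Could a day in 5 mM CHC simply make the cells too sick to respond? Equal loading and actin wouldn't settle that, since both can hide cell loss, and short-lived HIF-1α would fall early if translation slowed. But toxicity would have to cancel both increases while leaving both baselines intact. With CHC alone, HIF-1α and the receptor stay near control, even though the receptor also turns over well within 24 hours. These cells also make most of their ATP by glycolysis and, at confluence, have little growth to support. General poisoning is therefore an unlikely explanation, and a look at the monolayers and total protein yields would add reassurance.

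We should also ask what CHC hits. At this concentration it inhibits several plasma membrane monocarboxylate transporters and the mitochondrial pyruvate carrier. Blocking that carrier would tend to retain pyruvate in the cytosol, which should, if anything, favour HIF-1α stabilisation. Reduced lactate entry is the simpler explanation, although the drug cannot identify the transporter, and our question doesn't require it to.

So we could conclude that lactate raises HIF-1α and VEGF receptor 2 in these cells at normal oxygen and matched pH, and that both responses are CHC-sensitive, consistent with a need for lactate uptake. The plan answers your question as it stands. Naming MCT1 specifically, or saying that HIF-1α drives the receptor increase, would take the corresponding knockdowns.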